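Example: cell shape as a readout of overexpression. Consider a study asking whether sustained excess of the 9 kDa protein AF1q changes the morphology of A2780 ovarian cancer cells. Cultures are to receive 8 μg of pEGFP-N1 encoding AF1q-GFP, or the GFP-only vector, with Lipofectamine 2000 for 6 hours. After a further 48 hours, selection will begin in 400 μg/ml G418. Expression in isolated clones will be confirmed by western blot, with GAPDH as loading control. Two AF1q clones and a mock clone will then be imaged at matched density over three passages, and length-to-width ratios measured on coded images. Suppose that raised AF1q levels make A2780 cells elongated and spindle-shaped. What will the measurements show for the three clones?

The component most likely to do something beyond its intended job is the GFP. At about 27 kDa, it is three times the size of AF1q and could mask a binding surface or alter localisation. To erase your effect, though, it would have to disable most of the overexpressed protein. Small proteins often tolerate a terminal GFP, strong CMV-driven expression gives some margin, and nothing here suggests that AF1q needs a free C terminus. It is less likely still that the fusion would create an elongating activity of its own, while ordinary GFP effects are covered by your mock clone. Untagged AF1q would be useful corroboration, but the tag doesn't change my prediction.

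The treatments can also affect shape. Lipofectamine and DNA stress cells and can make them round up, but that passes within days, whereas isolating clones takes weeks. G418 disturbs translation and can enlarge or flatten poorly protected cells. However, both plasmids carry the same resistance gene, so all three clones will have survived the same selection. Provided they are imaged in the same medium, neither treatment should elongate only the AF1q clones.

Finally, picking clones can capture existing differences in shape. An unusually round mock clone could exaggerate the contrast, but A2780 cells are already fairly round, leaving little room for that. Two independent AF1q clones both becoming distinctly spindle-shaped by chance is also unlikely, and a glance at the parental culture will show whether the mock is typical.

You should therefore find higher length-to-width ratios in both AF1q clones than in the mock, maintained over the three passages. As rough estimates, the mock should stay rounded or polygonal at about 1 to 1.5, while the AF1q clones might average 2 or more, with overlapping single-cell distributions. The two need not be equally elongated, and both should show the fusion at roughly 36 to 40 kDa on the blot.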